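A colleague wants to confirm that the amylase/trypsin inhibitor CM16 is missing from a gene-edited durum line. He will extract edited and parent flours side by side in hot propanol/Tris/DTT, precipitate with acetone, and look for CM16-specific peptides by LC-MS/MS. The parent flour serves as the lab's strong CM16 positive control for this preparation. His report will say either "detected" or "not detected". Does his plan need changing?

The plan is sound. Extraction would matter if he were measuring total inhibitor content, since this workflow reads below mild ammonium bicarbonate in some wheat flours. Labs differ on that, so such a job would call for trying both. His question, however, is whether one protein is detectable, and the identically treated parent shows that the preparation delivers it strongly. CM16 also reads about the same with either workflow. Low readings for other inhibitors cannot change his answer, so he should go ahead with propanol.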